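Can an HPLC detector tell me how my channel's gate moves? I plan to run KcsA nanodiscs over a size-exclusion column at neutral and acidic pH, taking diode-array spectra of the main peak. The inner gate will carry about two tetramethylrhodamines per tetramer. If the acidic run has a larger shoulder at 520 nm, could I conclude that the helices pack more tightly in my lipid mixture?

Best answer: No, that would indicate a change of state without giving its direction. When single-tryptophan KcsA in detergent is heavily labeled with your dye at position 116, acid moves the sites apart and the H-dimer shoulder gets bigger. Your reasoning would call that opening a closure. The effect isn't established in bilayers, so for nanodiscs assume that stacking could go either way.

Collect the peak at each pH and measure its fluorescence anisotropy. Repeat with channels carrying about 0.05 dyes per subunit, and subtract the heavy sample's value from the sparse one's. The difference reflects homo-FRET between neighboring dyes and decreases as they separate. Check that the lifetime stays the same, because shortening it also raises anisotropy.

You may wonder why separation would ever help stacking. Possibly the rigid closed bundle holds the dyes misaligned, and loosening lets them meet face to face. Opening might instead give them a more favorable position or charge environment. Your choice is the same under either explanation, so take those fractions to the fluorometer.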